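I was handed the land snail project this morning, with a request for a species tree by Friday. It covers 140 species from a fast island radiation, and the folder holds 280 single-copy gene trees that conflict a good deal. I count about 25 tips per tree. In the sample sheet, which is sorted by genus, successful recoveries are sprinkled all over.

That makes 82% missing, without the clade blocks that would steer me toward support-weighted ASTRID. At 20–60%, I would pick hybrid weighted ASTRAL, but by 80% plain ASTRAL-III can overtake it. I will put the unmodified trees through Asteroid, unweighted ASTER and ASTRAL-III, leaning toward Asteroid and marking every conflict. I must watch my filtering, because ASTRAL-III gets unreliable on some datasets over 90% missing. The crossover is poorly pinned down, so if key nodes differ, I will compare methods on simulated genes with these same holes.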